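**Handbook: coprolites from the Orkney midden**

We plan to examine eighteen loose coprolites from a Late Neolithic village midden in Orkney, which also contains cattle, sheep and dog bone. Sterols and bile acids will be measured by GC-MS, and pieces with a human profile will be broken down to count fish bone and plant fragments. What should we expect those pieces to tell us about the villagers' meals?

Coprolites from British Neolithic and Bronze Age settlements can give a human lipid profile and still yield abundant dog DNA, sometimes with hardly any human DNA. Dogs may have produced them, although eaten dog tissue or contamination could also account for it. Our selection could therefore include a dog's meals. How often this happens is uncertain, so establish it for this midden before counting food remains.

1. **Test the host DNA of every piece intended for the diet study.** Include those that look entirely human, since appearance cannot clear them.
2. **Take interior material and divide it between lipids and DNA.** Do this before breaking the piece down. Shared material shows whether the methods themselves disagree.
3. **Process adjacent sediment and a blank alongside it.** These reveal what the midden and the laboratory contribute.
4. **Shotgun sequence, starting at about 2–4 million reads.** Count dog and human reads in the specimen and both controls, because a count means little without its background.
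5. **Examine each host's reads for ancient DNA damage.** This helps distinguish old DNA from recent additions.
6. **Assign the specimen.**
   - Damaged human reads with little dog DNA support the lipids.
   - Damaged dog reads well above the human reads and both controls favour a dog, without excluding a meal of dog tissue.
   - Undamaged dog reads, or a similar level in the blank, suggest contamination.
   - Equally plentiful dog reads in the sediment leave the producer unresolved, as middens can contain faeces.
   - With too few host reads, record that the attribution rests on lipids alone.
7. **Settle the list before totalling foods.** This keeps doubtful meals from being credited to the villagers. Wherever ancient dog DNA dominates, report it with the lipid result, enter the piece as possibly canine and omit it from the human diet totals.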